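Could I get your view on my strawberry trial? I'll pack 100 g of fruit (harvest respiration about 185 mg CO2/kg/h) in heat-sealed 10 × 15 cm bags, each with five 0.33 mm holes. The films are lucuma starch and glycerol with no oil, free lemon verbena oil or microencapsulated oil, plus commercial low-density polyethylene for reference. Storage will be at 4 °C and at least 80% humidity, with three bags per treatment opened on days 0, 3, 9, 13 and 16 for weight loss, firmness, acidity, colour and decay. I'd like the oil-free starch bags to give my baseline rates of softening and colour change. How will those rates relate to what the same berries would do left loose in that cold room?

I first want to compare respiration with venting. The harvest rate means about 10 mL of CO2 per hour per bag, while five such holes provide roughly 60 to 80 mL per hour of diffusive exchange. If sustained, that would give around 15% CO2, enough to slow softening. However, 185 mg/kg/h is typical of warm strawberries. At 4 °C I expect roughly 20 to 40, giving about 2 to 3% CO2 and 18 to 20% oxygen, too little change to matter much. I would precool the fruit, and revisit this only if your figure was measured cold.

Water retention is the other possible difference. Loose berries might lose roughly 1% of their weight daily. Starch and glycerol films pass water readily when humid, so they should reduce that loss only partly, much less than polyethylene does.

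I therefore expect broadly similar underlying softening and colour change in oil-free bags and loose fruit, with loose berries becoming somewhat more limp and dark late in storage as they dry. The bags are unlikely to delay ripening substantially through their atmosphere, and they are the right baseline for judging the added oil.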